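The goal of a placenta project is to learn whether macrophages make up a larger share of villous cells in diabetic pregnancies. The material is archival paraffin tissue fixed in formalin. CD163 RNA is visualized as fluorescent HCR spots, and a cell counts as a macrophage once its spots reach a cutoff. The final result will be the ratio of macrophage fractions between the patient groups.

Most people would first amplify overnight at the standard 60 nM per hairpin. Consider what that produces.

Once autofluorescent cells are excluded, a cell's count is its visible true spots plus nonspecific spots. If p is the real macrophage fraction, s the detection rate and f the false positive rate, the observed fraction is sp + f(1 − p). A similar f in both groups pulls their ratio toward one, so we need small f with high s.

True spots grow from probe-bound initiators and need time to become brighter than the tissue. Reducing time therefore risks lowering s. False spots probably arise from spare hairpins sticking or triggering spontaneously, both of which concentration should encourage. This suggests supplying fewer hairpins while allowing the full night.

Accordingly, try 6 nM each for 12 to 16 hours. The argument does not fix the optimum, and practical evidence is sparse, so examine 6, 20 and 60 nM on adjacent sections. Estimate f from no-probe controls, and select the lowest concentration that maintains detection of recognizable macrophages. Apply it to both groups before calculating the ratio.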